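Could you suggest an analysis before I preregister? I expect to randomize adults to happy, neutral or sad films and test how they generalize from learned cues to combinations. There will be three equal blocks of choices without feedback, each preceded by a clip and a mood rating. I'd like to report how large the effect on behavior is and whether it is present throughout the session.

Estimate the effect block by block, and judge its persistence from the choices. In this design, adults' ratings shift after every clip while the effect on their choices weakens, so a session average misses roughly a third to a half of the initial effect.

Run a mixed-effects logistic regression with participant random effects. Enter mood as 1, 0 and −1 for happy, neutral and sad, block as 0, 1 and 2, and their interaction. Preregister the mood coefficient as your first-block effect size and the interaction as your test of persistence.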